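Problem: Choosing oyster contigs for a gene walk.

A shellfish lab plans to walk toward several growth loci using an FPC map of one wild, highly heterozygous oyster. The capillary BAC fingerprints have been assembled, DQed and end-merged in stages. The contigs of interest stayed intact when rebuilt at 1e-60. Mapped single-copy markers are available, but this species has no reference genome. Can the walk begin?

Check first: Surviving a strict rebuild does not show that a contig is sound. False joins from the initial assembly can share enough bands to survive both that test and the DQer, and a merge audit overlooks them. The useful warning is the share of questionable (Q) clones left behind.

Action: Divide each contig's Q count by its clone count. Inspect those above about 20%, or twice the map average, first, discounting tiny contigs with one Q clone. Add contigs with linkage conflicts and a few late merges.

Test mapped markers on several clones from each part. If at least two clones belong to one linkage group and at least two to another, split at the transition and confirm that each piece maps to one region. Watch for distant clusters within a group too. Remove or reassign a lone dissenter, and do not split allelic clones that share a locus.

Caution: A high Q fraction alone never justifies splitting. Evidence for the threshold is sparse and varies between labs, so test random low-Q contigs alongside and widen the search if they fail similarly often.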